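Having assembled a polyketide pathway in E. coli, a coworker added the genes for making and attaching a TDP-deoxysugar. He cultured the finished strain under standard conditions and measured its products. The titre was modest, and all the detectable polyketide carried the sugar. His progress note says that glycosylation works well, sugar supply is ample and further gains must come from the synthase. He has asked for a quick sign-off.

The claim of ample supply needs another control. Introducing sugar genes can cut total polyketide production drastically, so full conversion may conceal a large loss. He should culture the strain with and without those genes, then express molar glycoside plus aglycone as a fraction of the aglycone made without them. A small fraction means he should first delete host pathways that compete for the TDP-sugar precursor. This can lift titre tenfold or so despite complete conversion. Evidence beyond desosamine is thin, so he should verify any benefit against the undeleted strain.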